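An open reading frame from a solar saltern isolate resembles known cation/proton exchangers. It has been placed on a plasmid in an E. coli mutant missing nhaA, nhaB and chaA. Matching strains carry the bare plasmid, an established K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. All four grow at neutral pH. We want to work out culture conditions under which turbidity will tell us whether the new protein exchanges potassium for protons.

Growth in alkali reflects protection from two sources, the plasmid and the host, and extra potassium strengthens the host's share.

1. Call the highest pH tolerated by the host alone H, and that tolerated with a working antiporter A. A yes/no answer requires H < medium pH ≤ A.
2. Adding 87 mM KCl lifts H past 8.0, so negatives grow there. Residual transporters such as MdtM may be responsible, though this is unproven.
3. Choosing pH 8.5 exceeds H but may also exceed A, losing positives.
4. We should therefore lower H by withholding KCl, and remain at pH 8.0. Potassium in the nutrients can still support rescue.

Accordingly, combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, titrating with Tris base alone. Inoculate at 1% and allow 24 hours at 37 °C to outlast any lag.

The window is thinly documented, so verify that the established K⁺ transporter is the only control that grows. A low-affinity protein might need more potassium, so repeat a negative with 87 mM KCl.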